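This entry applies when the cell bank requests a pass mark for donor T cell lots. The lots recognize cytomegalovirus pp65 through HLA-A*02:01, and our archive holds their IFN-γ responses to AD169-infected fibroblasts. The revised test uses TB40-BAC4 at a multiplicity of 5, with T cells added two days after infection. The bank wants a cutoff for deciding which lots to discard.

1. Confirm that a good lot gives a signal before setting any cutoff. This format can yield background even after IFN-γ pretreatment, so a discounted AD169 threshold could reject everything. AD169 probably outpaces evasion by delivering unusually plentiful pp65. With less antigen, US11 appears sufficient, although TB40-BAC4 lacks US2, US3 and US6.

2. Measure test supernatants undiluted, because dilution can conceal weak release.

3. Run uninfected, peptide-loaded and AD169-infected controls from one fibroblast line. Report (infected − uninfected) / (peptide-loaded − uninfected), which relates recognition to each lot's capacity.

4. Use fibroblasts that also carry HLA-C*07:02, and test an IE-1 clone restricted by it, since that allotype largely resists US11. If this clone and the peptide control respond, a pp65 score near zero suggests poor presentation. If only peptide works for both effectors, stain for IE-1 to check infection.

5. Pilot earlier addition, dose and effectors individually. Evidence is limited and varies between laboratories, and engineered T cells present from infection can respond to clinical-like virus.

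6. Set the pass mark only where good lots reliably exceed background, so that failure reflects the lot.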